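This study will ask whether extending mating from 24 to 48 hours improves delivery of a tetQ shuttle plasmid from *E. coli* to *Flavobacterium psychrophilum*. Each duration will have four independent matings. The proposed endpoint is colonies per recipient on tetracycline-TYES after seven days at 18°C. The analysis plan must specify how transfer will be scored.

The endpoint will be changed, because tetracycline plates can accumulate hundreds of false-positive recipient colonies in a week without any plasmid transfer. This is established in strain THCO2-90 and will be assumed possible in ours.

We will substitute a gentamicin marker for tetQ and select at 10 µg/mL, which largely prevents the background and yields transconjugants in about 3–4 days. Each duration will include a plasmid-free donor mating plated at matching density, expected to be blank. After confirming clones by plasmid extraction, we will compare the durations using day-4 gentamicin colonies per recipient.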